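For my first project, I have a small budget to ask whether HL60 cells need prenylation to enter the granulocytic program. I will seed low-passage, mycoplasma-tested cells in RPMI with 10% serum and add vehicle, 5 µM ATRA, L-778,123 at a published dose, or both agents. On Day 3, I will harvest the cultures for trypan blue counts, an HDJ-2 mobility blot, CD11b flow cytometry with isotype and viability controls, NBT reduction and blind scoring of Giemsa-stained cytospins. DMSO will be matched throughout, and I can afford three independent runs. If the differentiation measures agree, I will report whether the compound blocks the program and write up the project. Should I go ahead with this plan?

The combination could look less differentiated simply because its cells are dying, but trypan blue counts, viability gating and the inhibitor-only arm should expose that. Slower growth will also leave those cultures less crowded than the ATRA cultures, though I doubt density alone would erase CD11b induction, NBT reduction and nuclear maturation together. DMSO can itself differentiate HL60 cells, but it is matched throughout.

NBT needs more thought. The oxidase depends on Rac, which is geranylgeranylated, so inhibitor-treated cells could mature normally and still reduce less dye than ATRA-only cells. Could my other two measures also need prenylation for reasons unrelated to cell fate? CD11b must be carried to the surface by machinery that uses prenylated GTPases, and nuclear shape involves farnesylated lamins. That makes their independence doubtful, but cannot tell me what this compound does. It took experimental evidence, so far sparse, to indicate that continuous L-778,123 tends to suppress surface CD11b, the burst and nuclear lobulation while granulocytic transcripts still rise strongly. All three could therefore agree on a false block.

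I will not go ahead as written. My primary readout will be Day 3 RT-qPCR for ITGAM, ITGB2 and JAML in all four arms, against a reference checked for stability. I will also wash out duplicates of both ATRA arms at 24 hours to see whether CD11b and NBT reduction appear. If transcripts rise well above vehicle and compound alone, following the ATRA pattern, the program has begun. I will report a block only if induction fails in viable cells.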